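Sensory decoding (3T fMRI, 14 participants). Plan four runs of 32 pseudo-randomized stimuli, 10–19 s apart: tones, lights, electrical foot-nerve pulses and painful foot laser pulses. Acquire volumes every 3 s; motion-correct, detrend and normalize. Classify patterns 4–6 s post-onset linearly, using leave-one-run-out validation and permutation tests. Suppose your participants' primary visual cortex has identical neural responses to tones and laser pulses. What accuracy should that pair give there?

A misleading result here would be above-chance decoding that survives both cross-validation and permutation testing. Those checks establish that the images predict the labels, but cannot show that the information is neural. Working backwards, the cause would have to differ between tones and laser pulses, recur across runs and be present in visual cortex 4–6 s after onset.

Head movement is one candidate, since a painful pulse can provoke a flinch and realignment leaves residual artefacts. However, a flinch should mostly finish within a second or two, before the classified volume. Spin-history effects also largely fade with 3 s between excitations. Movement would have to be delayed or sustained, and similar in direction across trials, to provide a useful pattern. Brief foot stimulation in a participant with a supported head is unlikely to produce much of that.

Pain can also alter breathing and circulation. Carbon dioxide effects mostly develop later than the sampled window, and their spillover into subsequent trials is spread across classes by the mixed order and variable spacing. Faster blood pressure changes could overlap the window, but after brief pulses they should be small and spatially diffuse. With only about 24 training trials per class, assuming equal numbers, a slight bias is more credible than strong decoding.

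The expected accuracy is therefore about 50%. With 64 trials for the pair, individual scores should scatter with a standard deviation of roughly six percentage points or a little more, and the group mean by roughly two. A reproducible excess would justify checking whether motion estimates or signals outside grey matter also decode the pair, but chance performance is the likeliest result.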